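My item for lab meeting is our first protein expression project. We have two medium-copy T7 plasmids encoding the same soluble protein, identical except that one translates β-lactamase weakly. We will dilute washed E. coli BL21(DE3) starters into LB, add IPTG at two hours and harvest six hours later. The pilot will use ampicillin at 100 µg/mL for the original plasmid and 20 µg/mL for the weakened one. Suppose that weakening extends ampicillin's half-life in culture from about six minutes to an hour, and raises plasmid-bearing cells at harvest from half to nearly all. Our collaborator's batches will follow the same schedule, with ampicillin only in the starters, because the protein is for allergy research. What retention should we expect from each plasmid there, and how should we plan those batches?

It's tempting to say that the weakened plasmid wins by keeping ampicillin around, so without the drug both plasmids should fall to half or worse. But you measured drug lifetime and retention, without showing that one causes the other. Let's see when selection actually operates.

Starting at 100 µg/mL with a six-minute half-life, the original culture is down to about 3 µg/mL in half an hour, roughly where I'd expect sensitive E. coli to start surviving. That pilot was practically antibiotic-free already. The weakened culture goes from 20 to 5 µg/mL by induction, and to about 1 two hours later. So it also spends most of the induction unprotected, just when plasmid-free cells have their greatest growth advantage, and yet it stays nearly pure.

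What else could explain that? Making and exporting β-lactamase costs something, especially during T7 expression, so weaker translation may reduce the reward for losing the plasmid. The weakened starter may also stay selective longer and supply fewer plasmid-free founders. Both benefits would carry over to your collaborator's batches. Carried-over drug or enzyme shouldn't matter much, since you wash the cells.

The best counterargument is that those first two or three hours of ampicillin kill the founders that would otherwise take over. That's a real risk, because a small minority can expand greatly in six hours. Still, a medium-copy plasmid should rarely be lost during a few uninduced divisions, so a clean starter would leave little to kill. I favour the benefits that carry over, although these numbers can't separate them.

I'd therefore expect about half for the original plasmid, fairly confidently, and high retention, probably near the pilot's, for the weakened one, with moderate confidence. Plan the batches around the weakened plasmid, with washed starters grown as in the pilot and the same schedule. Before scaling up, add an arm without ampicillin for each plasmid to your pilot, split from the same starters, and compare plasmid-bearing fractions at harvest.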